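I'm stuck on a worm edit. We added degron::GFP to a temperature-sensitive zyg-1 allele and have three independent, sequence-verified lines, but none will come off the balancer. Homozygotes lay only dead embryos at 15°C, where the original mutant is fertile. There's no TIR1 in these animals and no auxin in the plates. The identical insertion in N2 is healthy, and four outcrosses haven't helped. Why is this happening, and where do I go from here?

Most likely the tag and the ts mutation each reduce ZYG-1 activity, and together they leave too little for centriole duplication. A ts protein is often partly impaired even at 15°C, while wild type has activity to spare. Three independent lines and four outcrosses make a background mutation unlikely, so I'd stop outcrossing.

To confirm, watch early embryos from homozygous mothers by DIC. Monopolar spindles at the two-cell stage are the classic maternal zyg-1 defect, while a monopolar first division points to defective sperm centrioles.

If you just need conditional loss of function, cross your healthy N2 insertion to a germline TIR1 driver, such as sun-1 or mex-5. Start L4s on 1 mM auxin, going to 4 mM if needed, and score embryos the next day. If TIR1 alone causes lethality, use TIR1(F79G) with 5-Ph-IAA. Keep the untagged ts allele for fast shifts within an embryo.

If you need to degrade the mutant protein itself, drop GFP and use the minimal degron, or try the other terminus. Either may still fail, since even a short tag can be too much for a weakened protein, so build them in parallel, over the balancer at 15°C. If both fail, you could test whether a known zyg-1 suppressor restores viable embryos, provided it doesn't mask what you want to measure. If you only want to see the protein, a small epitope tag and staining is a gentler option.

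Freeze the existing balanced lines too, since their homozygous offspring could be useful as a strong maternal loss of function.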